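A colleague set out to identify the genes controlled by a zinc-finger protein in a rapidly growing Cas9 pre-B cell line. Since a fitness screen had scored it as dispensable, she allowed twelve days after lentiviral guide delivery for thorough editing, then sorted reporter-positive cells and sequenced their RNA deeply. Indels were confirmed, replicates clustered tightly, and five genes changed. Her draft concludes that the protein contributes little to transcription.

This result is inconclusive. In dividing pools, a broad response can appear at days 3–5 and vanish by about day 7, possibly because functional cells overtake the knockouts or the knockouts compensate. Sorting, confirmed indels, tight replicates and a negative fitness screen cannot exclude that.

She should repeat with a day 4 harvest, ideally adding days 3, 5 and 12, each with time-matched controls and a measurement of frameshifts or protein. Fading is not seen everywhere, and comparing those days will test it here. Meanwhile, the draft should say that an earlier response may have been missed.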